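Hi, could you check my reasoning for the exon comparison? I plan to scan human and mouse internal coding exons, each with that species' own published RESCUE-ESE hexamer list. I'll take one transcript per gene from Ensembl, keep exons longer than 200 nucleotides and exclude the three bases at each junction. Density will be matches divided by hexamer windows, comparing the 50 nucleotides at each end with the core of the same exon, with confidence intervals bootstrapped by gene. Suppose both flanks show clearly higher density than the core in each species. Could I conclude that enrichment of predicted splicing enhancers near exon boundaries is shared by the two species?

Let's start with how much sequence we have. An exon just over 200 nucleotides, after trimming three bases and taking 50 at each end, leaves a core of about 95. That gives us 45 windows per flank and at least 90 in the core, and dividing by windows removes the length difference. A few hundred hexamers out of 4,096 should match something like a tenth of exonic windows, so we expect four or five hits per flank. Single exons will be noisy, but with tens of thousands per species, the standard error should be around a percent of the density or less. Overlapping hits and shared gene composition are covered by bootstrapping whole genes.

Could the splice sites themselves create the excess? Their exonic consensus occupies about three bases at the donor and one or two at the acceptor, which we have removed. Differences in GC content between genes can be large, but they cancel when we compare each exon with its own core. A composition gradient within exons could be large enough to matter, since these hexamers are rich in A and G. However, that would help explain why predicted enhancers are denser near the ends, and the enrichment would still be there.

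The two lists differ in size and membership, which could shift absolute density by tens of percent between species. We apply the same list to flank and core, though, and ask only whether the direction agrees. Nor is the result built into the lists, which were selected for enrichment in exons over introns and in exons with weak splice sites, rather than for flanks over cores.

We can go ahead as planned. With that result, there is little risk in concluding that enrichment of predicted splicing enhancers near the boundaries of these long internal coding exons is shared by human and mouse.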